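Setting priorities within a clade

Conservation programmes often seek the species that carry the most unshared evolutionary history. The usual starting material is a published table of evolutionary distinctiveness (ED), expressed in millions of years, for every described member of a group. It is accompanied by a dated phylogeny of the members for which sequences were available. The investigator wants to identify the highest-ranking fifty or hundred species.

The table has more species than the tree has tips, which means that some scores were imputed. Values calculated from an incomplete tree can remain serviceable, while imputed ones carry the errors of their method. Expect genus or family means to be roughly two fifths too high, and sharing of relatives' ED to be a third to a half too low. Hybrid methods can average out well yet misjudge a particular clade. A single ranking therefore partly reflects how gaps were filled.

Unless no imputed species could plausibly qualify, estimate the missing species' positions and recalculate. Using the best-sampled dated phylogeny, preserve the molecular relationships, confine each absent species to its genus or family, and sample many complete trees. Compute ED = Σ(L/n) along each root-to-tip path, with L the branch length and n its descendant species count. Rank the medians and report how frequently each species qualifies.

Results differ among laboratories, so measure the bias in your own clade as median log(old/new) for each scoring method. Positive values suggest inflation.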